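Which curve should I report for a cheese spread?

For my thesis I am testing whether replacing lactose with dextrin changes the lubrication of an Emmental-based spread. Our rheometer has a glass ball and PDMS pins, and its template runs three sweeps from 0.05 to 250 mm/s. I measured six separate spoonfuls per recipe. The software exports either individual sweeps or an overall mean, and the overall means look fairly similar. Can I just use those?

Best answer: Export the individual sweeps, and report the average of the six opening sweeps for each recipe, with its standard deviation.

The test itself can change a spread, apparently by turning its droplets into a slippery film of fat. A lactose recipe may lose more friction this way than a dextrin-rich one, so your overall means could look alike even if the untouched spreads differ.

Give sweep two and sweep three their own averaged curves. Then work out 1 − (third-sweep peak/first-sweep peak) for every spoonful. If that is near zero, the peak keeps its width and the raw opening sweep has no local dip, the spread is probably shear-stable. Where you find a dip, treat the rest of that sweep as possibly altered material.

For your thesis question, compare the opening sweeps at the low-speed peak and at predetermined points within 2–200 mm/s, the range suggested for eating. Avoid claiming a mouthfeel difference without tasting data. Droplet merging is also only an inference, which micrographs of fresh and rubbed spread would help you test.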